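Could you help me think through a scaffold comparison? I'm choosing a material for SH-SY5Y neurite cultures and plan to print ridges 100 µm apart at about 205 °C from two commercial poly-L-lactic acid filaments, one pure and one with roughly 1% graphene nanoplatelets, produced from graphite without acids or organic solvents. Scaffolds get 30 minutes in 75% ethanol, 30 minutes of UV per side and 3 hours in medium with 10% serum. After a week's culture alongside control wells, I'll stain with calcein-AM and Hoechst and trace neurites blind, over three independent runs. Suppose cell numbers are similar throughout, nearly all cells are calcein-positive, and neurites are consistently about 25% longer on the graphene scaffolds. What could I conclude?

My first thought is that two commercial filaments can differ in more than graphene, so I wonder whether something leaches out and harms the cells. To produce this result, the pure filament would have to stunt neurites by a fifth while leaving cell numbers and calcein staining like those in control wells. That is possible but unlikely: polylactide is generally well tolerated, 205 °C is an ordinary printing temperature, and both scaffolds are soaked beforehand. The graphene's production route also removes the usual acid and solvent residues.

Next I ask whether tracing is equally easy on both. Graphene darkens the plastic and quenches fluorescence, but quenching acts over nanometres, while calcein fills the neurite. Any lost signal would tend to shorten traces on graphene, opposing the result.

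Finally, the filler could change ridge shape, roughness or serum protein adsorption, and the base resins may differ. These could account for 25%, but they are properties of the material being chosen, so they limit only the mechanistic claim.

I would conclude that both scaffolds are cytocompatible over a week and that the graphene filament, as printed, supports about 25% longer SH-SY5Y neurites. I would choose it, without attributing the gain to conductivity or to graphene alone.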